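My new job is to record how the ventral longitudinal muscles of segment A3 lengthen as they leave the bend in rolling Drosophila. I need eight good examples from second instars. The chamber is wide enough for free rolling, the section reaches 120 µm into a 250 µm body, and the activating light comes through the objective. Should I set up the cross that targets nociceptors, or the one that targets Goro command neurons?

Anyone would first ask whether confinement distorts the movement, but this chamber leaves room to roll.

What nags me is that I'd be prodding and looking from a single direction. A stimulus with a location can give the response an orientation, and then what lands in a shallow field of view is no longer left to chance.

For me, the located stimulus would be light on the nociceptors, and the field holds either muscles entering the bend or muscles leaving it. I could collect a day's worth of handsome rolls that omit the lengthening I'm after.

Larvae actually roll toward nociceptive input, so only about one roll in five or six would show me relaxation. The rest would show contraction, probably because the near nociceptors fire harder. Eight examples would cost nearly fifty rolls. I'll set up the Goro cross, since driving those downstream cells gives both views. I won't count on equal shares: I'll note each roll's phase as I go, keep the full tally, and continue until eight show relaxation.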